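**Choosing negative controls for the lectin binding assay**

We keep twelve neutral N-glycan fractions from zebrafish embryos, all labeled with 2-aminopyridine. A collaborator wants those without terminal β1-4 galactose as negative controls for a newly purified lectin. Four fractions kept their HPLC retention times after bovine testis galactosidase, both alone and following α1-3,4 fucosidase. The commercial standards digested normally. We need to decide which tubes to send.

Zebrafish glycans can end in a galactose linked β1-4 to the galactose of Lewis x. This cap resists bovine testis galactosidase and protects the antenna's fucose from α1-3,4 fucosidase. The four unchanged fractions could therefore contain the very residue they are meant to lack, and binding to them could be mistaken for a lack of lectin specificity.

1. **Hold all four fractions.** Ordinary standards show activity on galactose linked to GlcNAc and say nothing about the cap.
2. **Obtain every peak's composition by LC-MS.** Use [M+H]+ = 162.053 × Hex + 203.079 × HexNAc + 146.058 × dHex + 97.076. Even a minor capped component could spoil a negative control.
3. **Flag surplus hexoses.** Allow three core mannoses and one galactose per antenna, remembering that free egg glycans often have only one core GlcNAc. A surplus suggests caps, although extra mannose or different branching can also explain it.
4. **Fragment the flagged peaks by MS/MS.** An antenna fragment of Hex2HexNAc1dHex1 supports a cap, but does not establish its linkage.
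5. **Confirm with a validated enzyme.** First show that a β1-4-specific galactosidase cleaves a known capped glycan. The *Streptococcus pneumoniae* enzyme may do so, but this needs testing. Apply the validated enzyme, then fucosidase, then galactosidase again, beside inactive-enzyme controls. Look for losses of 162, 146 and 162 Da per capped antenna, since each removal exposes the next residue. Without such an enzyme, use authentic standards or methylation analysis and NMR.
6. **Send only fractions scored "absent."** Composition, structural analysis, or digests validated on both capped and fucosylated antennae must exclude the residue from every peak. Score demonstrated terminal β1-4 galactose as "present" and everything else as "resistant, unresolved."

The two resistances are qualitative observations from egg glycans, so they cannot predict how many of our fractions will fail these checks.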